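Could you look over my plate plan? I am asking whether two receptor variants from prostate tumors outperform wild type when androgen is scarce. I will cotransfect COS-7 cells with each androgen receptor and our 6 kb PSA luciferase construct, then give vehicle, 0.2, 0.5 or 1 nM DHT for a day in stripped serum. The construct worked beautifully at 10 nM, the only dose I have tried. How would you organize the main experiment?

I would change the reporter first. Despite tight DHT binding, PSA in these cells can stay within about twofold of vehicle through 1 nM and then climb sharply. Every dose you chose could miss the response.

1. Make a reporter with two hormone response elements and a TATA box your main readout. Expect slight induction at 0.1 nM and strong induction at 1 nM.

2. Labs do not all see this pattern, so first test both constructs with wild type at 0, 0.1, 0.5, 1, 2, 3, 5, 10, 30 and 100 nM. Leave the Hill slope free when fitting, and choose working doses from those curves.

3. Keep 10 nM controls on each plate. If they and the tandem reporter respond, silent low-dose PSA wells probably reflect the promoter.

4. Correct for receptor protein, set vehicle-treated wild type to one, and compute 100 × (variant / wild type − 1) for vehicle and each responsive dose.

5. Retest promising variants on PSA within its responsive range, as a gain on the synthetic promoter may not carry over.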